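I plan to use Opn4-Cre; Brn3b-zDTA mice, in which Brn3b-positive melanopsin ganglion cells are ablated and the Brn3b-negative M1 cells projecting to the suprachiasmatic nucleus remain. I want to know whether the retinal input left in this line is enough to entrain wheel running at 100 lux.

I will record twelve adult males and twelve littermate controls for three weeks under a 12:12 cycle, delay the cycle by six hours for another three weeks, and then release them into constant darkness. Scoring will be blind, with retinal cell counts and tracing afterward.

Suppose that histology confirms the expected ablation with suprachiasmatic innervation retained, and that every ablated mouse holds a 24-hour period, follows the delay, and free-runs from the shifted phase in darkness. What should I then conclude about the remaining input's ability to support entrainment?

A 24-hour running rhythm under the light cycle could be masking, with light simply suppressing activity while the clock drifts underneath. Following the delay could be masking too. But the release into darkness settles that, because a masked clock would reveal its own unrelated phase. If every mouse starts from the shifted phase, the oscillator itself has moved. A free-running period that happened to be near 24 hours would not explain that, and chance drift would hardly bring all twelve to the right place.

The same room lighting may not give the two genotypes the same retinal exposure. Brn3b-positive melanopsin cells supply the olivary pretectal nucleus, so I expect the ablated mice to constrict their pupils poorly and admit more light than their littermates. That could offset a weaker pathway and make the groups look equally sensitive. It would matter if I were claiming normal sensitivity, but my question is whether this line entrains with 100 lux in the cage, and its pupils are part of the line. I don't need to dilate the controls to answer that.

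Failed ablation would be the other easy explanation, and the stipulated counts and tracing rule out any substantial failure. Rods and cones may still signal through the surviving M1 cells, so I cannot credit melanopsin phototransduction alone. The surviving circuit may also have adapted as the other cells were lost. Both possibilities concern how the remaining input works, and neither undermines its being enough in these animals. Nor would success mean that the ablated cells contribute nothing in an intact mouse.

Given those results, I can conclude with high confidence that the retinal input remaining in adult males of this line is sufficient to entrain wheel running to a 12:12 cycle at 100 lux, including re-entrainment after a six-hour delay. The design supports that statement as it stands, so I will run it as planned.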